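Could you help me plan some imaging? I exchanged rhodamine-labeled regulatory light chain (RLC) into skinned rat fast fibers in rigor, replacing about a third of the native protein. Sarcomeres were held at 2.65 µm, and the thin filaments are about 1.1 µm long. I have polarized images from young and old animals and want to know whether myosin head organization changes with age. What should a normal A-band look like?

Expect a bright center that fades outward. Your overlap began about 0.23 µm from the M-line (half the sarcomere length minus the thin-filament length), leaving much of the proximal P-zone exposed. Easier access there appears to outweigh any loosening of RLC on strained cross-bridges. Labs disagree on this pattern, so check it in rat by fitting uniform and zone-specific label densities, each blurred by your measured point spread function. Then compare ages using the intensity-normalized orientation parameter P2, because brightness may only record where the probe could enter.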